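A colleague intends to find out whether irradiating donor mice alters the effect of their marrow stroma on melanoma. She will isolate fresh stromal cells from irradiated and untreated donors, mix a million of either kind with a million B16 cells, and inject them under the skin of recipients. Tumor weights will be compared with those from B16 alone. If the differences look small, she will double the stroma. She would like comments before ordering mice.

Her plan risks missing an irradiation effect because even untreated stroma may show little activity. Equal numbers suppress B16 only slightly, and doubling the stroma brings growth near control levels. One stromal cell per ten tumor cells does reduce growth.

Since results vary among labs, she should first test one untreated preparation at 0.1 and 2 per tumor cell beside tumor-only controls, keeping B16 constant. If the 0.1 group has the lightest tumors at about two weeks, she should drop the doubling and compare donors using 10⁵ stromal cells per million B16.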